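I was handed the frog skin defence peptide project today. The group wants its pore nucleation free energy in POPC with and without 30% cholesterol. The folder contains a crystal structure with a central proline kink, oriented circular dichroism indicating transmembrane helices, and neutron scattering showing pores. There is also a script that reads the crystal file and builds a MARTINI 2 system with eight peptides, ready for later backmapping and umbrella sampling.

My first question is what that script does at the proline. If it assigns a turn, I lose the helical dihedral restraints there, and peptides can slide into the defect doubled over. They might need microseconds to straighten, and my atomistic windows last only 50 ns. I could get a perfectly steady answer that is tens of kJ/mol too high.

The membrane data point to spanning helices, so I will set the whole chain to helix by hand. The proline can recover its kink once the model is atomistic and unrestrained.

I will hold the defect at a nucleation coordinate of 0.7 for the full 5 µs, especially with cholesterol. If no peptide lines it, I will restart at 0.725. Before and after backmapping, I will record how many of the eight span the bilayer and how many form a U. Each composition needs three fresh preparations and a bare control.

I should not assume this works for every peptide, since other groups' findings are mixed. If time permits, I will test the hinged version and present it separately, remembering that lower does not automatically mean right.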